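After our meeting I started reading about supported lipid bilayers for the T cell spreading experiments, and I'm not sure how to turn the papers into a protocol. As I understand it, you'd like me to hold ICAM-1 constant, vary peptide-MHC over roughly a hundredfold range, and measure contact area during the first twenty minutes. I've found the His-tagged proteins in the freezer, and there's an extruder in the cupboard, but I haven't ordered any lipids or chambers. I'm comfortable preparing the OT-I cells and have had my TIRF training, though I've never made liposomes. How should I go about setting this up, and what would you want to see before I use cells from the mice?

You have the plan right. Start by getting a fluid bilayer without cells. Order DOPC, DGS-NTA(Ni), a fluorescent lipid, 100 nm extruder membranes, #1.5 coverslips and ibidi sticky-Slide channels.

Mix 95 mol% DOPC with 5% nickel lipid in glass, adding 0.1% dye for test batches. Dry under nitrogen, then vacuum for two hours, hydrate to 2 mM in PBS and extrude 21 times. Sonicate the coverslips in Hellmanex, rinse thoroughly, dry and plasma clean just before use, since dirty glass causes most failures.

Add 0.5 mM liposomes for 30 minutes, wash, block with BSA, charge with 100 µM NiCl2 and rinse. Incubate with proteins for 45 minutes and wash again. Never let air touch the bilayer, and avoid EDTA.

Aim for about 200 ICAM-1 molecules/µm² and 0.3, 1, 3, 10 and 30 for SIINFEKL/H-2Kb, plus ICAM-1 alone. Calibrate labelled proteins on bilayer-coated silica beads against flow cytometry standards, checking that ICAM-1 stays constant.

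Before using mice, show me uniform bilayers on two separate days, roughly 80% or better photobleaching recovery for lipid and ICAM-1, and that calibration. Then pilot spare cells on zero and top doses at 37°C, imaging every 20 seconds from landing by interference reflection or TIRF with a membrane dye.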